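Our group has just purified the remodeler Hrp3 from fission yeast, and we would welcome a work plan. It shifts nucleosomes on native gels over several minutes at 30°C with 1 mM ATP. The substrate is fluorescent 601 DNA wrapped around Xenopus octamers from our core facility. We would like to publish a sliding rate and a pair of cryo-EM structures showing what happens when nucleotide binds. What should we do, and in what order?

Your most consequential choice is the source of the histones. Budding yeast INO80 is roughly 45 times faster on its own nucleosomes than on frog ones, which also mask its structural response to nucleotide. That knowledge comes from one enzyme on artificial DNA, so you must measure whether Hrp3 behaves similarly. Normal regulation will not settle it, as INO80 responds to flank length on either substrate.

1. Prepare fission yeast histones. For INO80, matching H2A, H2B and H3 suffices, and Xenopus H4 is an accepted stand-in. If you want that shortcut, test it against a small batch containing all four fission yeast proteins.

2. Assemble matched and frog nucleosomes on identical DNA, and compare them before making grids. Use single-turnover conditions, starting with 40 nM enzyme and 10 nM nucleosomes. Confirm saturation by checking that more enzyme does not raise the rate.

3. Make sure several time points fall on the rise. If the first is already near completion, drop to 10°C or reduce ATP to about 80 µM, applying the same change to every substrate.

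4. Fit the fraction shifted to y = p + (y0 − p)exp(−kt). Here y0 is the initial fraction, p is the final level, and k is the rate constant you will compare.

5. If the rates differ, exchange H2A–H2B and H3 separately. Check whether their fold effects multiply to the full difference, since a single exchange may recover only part of the activity.

6. Collect data on matched nucleosomes with and without ADP/BeFx. Merge the datasets for classification, then identify which condition supplied each particle. Examine nucleotide occupancy, closure of the ATPase lobes, DNA unwrapping and accessory domain density. Keep otherwise good particles with a missing domain, because they could be activated, although weak density alone does not prove that.

Report the histone species beside each rate. If you see no structural change on frog nucleosomes, limit that finding to them until you have repeated it with matched histones.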